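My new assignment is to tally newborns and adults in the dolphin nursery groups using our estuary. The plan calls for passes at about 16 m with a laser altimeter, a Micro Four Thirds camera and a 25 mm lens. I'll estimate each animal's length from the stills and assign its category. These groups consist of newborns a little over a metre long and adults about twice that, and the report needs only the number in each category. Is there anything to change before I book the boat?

Flying low for a detailed picture is the usual approach, and its weakness is that the lengths can be less precise than the picture suggests. With this camera and lens, straight, motionless dolphins give errors of some 2–3% from 16 m, compared with nearer 1% from 40–50 m. Certain set-ups also read a few percent short when low. That would matter if I were after a small growth increment, and for wild, surfacing animals I would then have to compare heights, since climbing can help or hurt.

But my adults are twice as long as my newborns. Even allowing 5%, a 1.2 m calf comes out between 1.14 and 1.26 m, and a 2.4 m adult between 2.28 and 2.52 m. About a metre still separates them. An error of a few percent, wherever it comes from, can't move an animal into the wrong category.

So the ordinary routine will do.

1. Before leaving, I'll load the lens calibration and check that the camera and altimeter clocks agree.

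2. Over each group, I'll shoot straight down, taking enough frames to catch every animal extended near the surface.

3. I'll pair each chosen frame with its laser height, rejecting obvious false returns and correcting for tilt if the laser is rigidly mounted.

4. I'll multiply the body's length in pixels by the pixel pitch and the height, then divide by the focal length, keeping the units consistent.

5. I'll score anything below 1.8 m as a newborn and anything above as an adult. If a calf is partly hidden by its mother, I'll use another frame.

6. I'll follow individuals through each sequence so that none is counted twice.

Finer lengths would give me the same tally. I'm booking the boat and keeping the passes at 16 m.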